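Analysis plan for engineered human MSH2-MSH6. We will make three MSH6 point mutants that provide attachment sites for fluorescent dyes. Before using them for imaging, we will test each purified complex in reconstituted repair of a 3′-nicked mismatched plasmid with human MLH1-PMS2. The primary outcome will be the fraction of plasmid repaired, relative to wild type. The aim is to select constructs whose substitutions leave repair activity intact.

The usual approach is to compare proteins in one buffer that suits wild type, but this can pass a defective mutant. Yeast Msh2-Msh6-S1036P repairs normally at 100 mM KCl, whereas at 140 mM it is defective in repair and endonuclease activation and wild type still works. That behavior is known for a single yeast mutant and may or may not carry over to human proteins, so we will check directly.

Each construct will be run with wild type at 100 and 140 mM total KCl, counting and matching the salt from all stocks and dilutions. Reactions lacking MLH1-PMS2 will supply the background. Nicking will be measured at both concentrations by denaturing gel and Southern blot. For each assay and concentration, we will calculate (mutant − background)/(wild type − background).

Should human wild type decline at 140 mM, we will try an intermediate concentration. A construct that declines alone will be classed as salt-sensitive and set aside. Those matching wild type throughout will advance, described as proficient at the stated KCl totals.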